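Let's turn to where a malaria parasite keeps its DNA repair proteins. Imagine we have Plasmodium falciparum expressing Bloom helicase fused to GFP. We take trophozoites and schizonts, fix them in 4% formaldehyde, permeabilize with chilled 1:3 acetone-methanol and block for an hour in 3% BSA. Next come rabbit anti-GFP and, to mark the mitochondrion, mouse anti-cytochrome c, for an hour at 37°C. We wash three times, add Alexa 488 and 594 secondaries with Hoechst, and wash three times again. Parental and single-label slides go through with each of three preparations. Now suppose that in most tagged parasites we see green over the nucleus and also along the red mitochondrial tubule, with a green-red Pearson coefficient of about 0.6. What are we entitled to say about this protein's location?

Your green signal reports wherever anti-GFP binds, so consider what you would see if the helicase were absent from the mitochondrion. Antibody sticking or background around haemozoin would also appear in parental parasites, while bleed-through would appear on the single-label slides. If those are clean, neither explains a green tubule.

Cleaved GFP would escape those controls, but it should spread through the cytoplasm and nucleus instead of tracing the mitochondrion. A western blot would confirm that the fusion is intact. Chance overlap also deserves thought in so small a cell, especially with the apicoplast close by. A coefficient of 0.6 alone wouldn't settle that, but green following the red tubule in most parasites is much harder to explain by local contact. A moderate coefficient is also what you'd expect when some of the green is nuclear.

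With clean controls, you can say that Bloom helicase-GFP localizes to both the nucleus and the mitochondrion in trophozoites and schizonts, at the resolution of light microscopy. The 0.6 doesn't give the fraction in either compartment, and placing the protein in the matrix or showing that it repairs mitochondrial DNA would take further experiments.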